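A structural biologist would naturally assume that blocking a protein's final shape keeps it in its starting one. In the herpes protein gB, however, helix-breaking prolines yield a third, partly open form. Both the starting and final shapes contain the same straight helix, so the prolines probably penalize both.

An alteration acts on a structure, and may upset any role that the structure supports.

**Worked case**

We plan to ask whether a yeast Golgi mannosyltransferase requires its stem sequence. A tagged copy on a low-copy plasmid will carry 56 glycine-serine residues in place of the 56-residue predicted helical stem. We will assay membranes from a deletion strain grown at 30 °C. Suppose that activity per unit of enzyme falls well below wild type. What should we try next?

The experiment assigns one meaning to a change with several consequences, which tends to exaggerate the role of whatever the designer had in mind. The linker, like the prolines, disrupts a helix that may be wanted for another reason, here to hold the catalytic domain at a suitable distance. Scanning the stem for essential residues could be a search for something that isn't there.

For gB one can return to wild type, but this question demands a replacement, so the next variable is length. Matching residue numbers has not controlled it, since each residue can now span 3.5 Å instead of 1.5 Å. In one Golgi enzyme, halving such a linker restores activity, while shortening it to almost nothing nearly abolishes it. To learn whether this enzyme behaves similarly, compare linkers of 4, 30 and 56 residues with wild type. Interpret the most active: if it rescues fully, the sequence is dispensable for activity under these conditions.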